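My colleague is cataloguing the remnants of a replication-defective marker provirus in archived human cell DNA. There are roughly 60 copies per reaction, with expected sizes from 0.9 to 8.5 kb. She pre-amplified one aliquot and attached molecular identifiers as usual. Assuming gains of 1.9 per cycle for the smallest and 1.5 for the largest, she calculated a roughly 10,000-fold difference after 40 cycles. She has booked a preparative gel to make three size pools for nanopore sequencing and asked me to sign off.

I would postpone the gel, which risks losing scarce molecules. Her calculation compounds two guesses and assumes they hold however the PCR is run. Splitting it into purified rounds can preserve this entire range, probably by renewing reagents and removing primer artifacts.

She should run four rounds of ten cycles with LongAmp Taq, extending for ten minutes at 65°C. Between rounds, she should purify with 1.0× beads and move a third into fresh mix. The evidence is narrow, so she should check lengths against limiting-dilution products, and fractionate only if the long ones disappear.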